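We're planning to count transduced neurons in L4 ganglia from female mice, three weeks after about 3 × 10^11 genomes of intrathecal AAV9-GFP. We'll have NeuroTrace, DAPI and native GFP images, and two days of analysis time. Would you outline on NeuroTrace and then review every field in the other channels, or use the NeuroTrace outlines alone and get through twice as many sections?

**Best answer:** Consider what decides whether a cell gets counted. Whenever that is a substance which stressed cells can lose, the sample tilts toward the unharmed. Blood analysers have this trouble with isolated neutrophils, which release the enzyme used to identify them and get misfiled as monocytes.

Your identifying substance is ribosomal RNA, and the cells at risk are those making the most GFP. Omitting them lowers the percentage and hides toxicity. Doubling the sections would only make the biased number more precise.

Take your first option. Under these conditions some intensely GFP-positive neurons have no NeuroTrace signal, possibly because overexpression disrupts protein synthesis, and some neurons are replaced by satellite cell nodules. Nobody can tell you the missed fraction in advance.

Outline with GFP hidden, then overlay unsaturated GFP images and add missed cells with neuronal size, shape and a nucleus. With N original outlines, P positives among them and A added positives, report 100 × (P + A)/(N + A) beside 100 × P/N. Keep clusters of small nuclei out of the neuron count, but record them, and grade neighbouring hematoxylin and eosin sections blind for damage.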